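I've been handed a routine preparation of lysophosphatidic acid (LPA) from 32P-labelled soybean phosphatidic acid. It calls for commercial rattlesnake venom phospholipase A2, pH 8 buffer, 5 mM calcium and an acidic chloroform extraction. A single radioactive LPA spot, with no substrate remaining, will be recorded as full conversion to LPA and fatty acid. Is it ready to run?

The usual worry is that the enzyme will lack calcium, but the buffer supplies plenty. I'm less comfortable assuming that a catalyst from a complex secretion does just one thing. Additional reactions divert material into related compounds. Even simple dimethyl disulfide, used to tag double bonds, can replace a neighbouring acetate instead.

My vulnerable group carries the tracer. Commercial bee venom phospholipase can form monoglyceride, probably because a phosphatase impurity dephosphorylates LPA. If this snake enzyme does too, I'd record full conversion while overlooking an unlabelled lipid.

The acceptance test therefore establishes neither yield nor composition, and I need a pilot first. I'll take timed samples, include a tube without enzyme, and count both phases, distinguishing aqueous phosphate from LPA chromatographically. I'll seek monoglyceride beside its standard with primuline, after development in hexane/diethyl ether/acetic acid, 60:40:1. If it accumulates, I'll cut the incubation or try purer enzyme.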